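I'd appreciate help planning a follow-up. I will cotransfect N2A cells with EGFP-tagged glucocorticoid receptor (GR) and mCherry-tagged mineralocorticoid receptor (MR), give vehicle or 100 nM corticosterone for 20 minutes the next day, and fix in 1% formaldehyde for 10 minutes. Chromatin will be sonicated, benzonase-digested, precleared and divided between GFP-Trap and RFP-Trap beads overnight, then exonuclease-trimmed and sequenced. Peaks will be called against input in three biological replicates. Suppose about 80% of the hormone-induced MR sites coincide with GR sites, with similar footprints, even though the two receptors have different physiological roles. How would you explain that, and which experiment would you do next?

Before interpreting the overlap, I would ask whether the two pulldowns are really distinct, since a nanobody that captured both tags would give matching maps. To explain 80% overlap, that cross-capture would have to supply much of the MR signal. EGFP and mCherry come from different organisms and share only about 30% of their sequence, and these nanobodies discriminate well between them, so I would set that aside.

Overexpression with 100 nM corticosterone matters more for physiological interpretation. This dose activates both receptors, erasing MR's roughly tenfold affinity advantage, and abundant receptor can fill weak sites. That could raise the exact percentage, but is unlikely to create the sharing at strong sites.

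Extensive overlap is what I would expect. The DNA-binding domains are about 94% identical and recognise the same response elements, so they should stop the exonuclease at similar positions. The receptors can also form mixed complexes, in which either tag would recover the same crosslinked footprint. Their different roles can still arise from hormone affinity, tissue distribution and the coregulators recruited by their divergent N-terminal domains.

I would therefore read the result as real use of common sites, leaving open whether the receptors bind separately, bind as heterodimers or tether one another. Next, I would map wild-type MR and a DNA-binding-defective P-box mutant, each with and without GR, depleting any endogenous GR and confirming comparable expression and nuclear entry. Wild-type MR binding without GR would show independent recognition, while mutant MR appearing at shared sites only with GR would show recruitment through GR. Sequential ChIP at a few strong sites would then test whether both occupy the same DNA fragment, and nascent RNA from nearby genes would show whether adding MR changes the output.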